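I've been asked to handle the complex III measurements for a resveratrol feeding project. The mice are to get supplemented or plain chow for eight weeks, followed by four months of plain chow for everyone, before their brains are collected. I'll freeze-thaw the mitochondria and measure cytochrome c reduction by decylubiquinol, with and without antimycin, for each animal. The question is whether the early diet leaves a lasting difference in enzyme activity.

I'll subtract each animal's antimycin-insensitive rate from its total rate and compare the groups on that difference, as I would for any diet experiment.

The word resveratrol did make me pause. With 50 μM in the cuvette, calculated complex III activity drops in thawed brain mitochondria, apparently because the insensitive rate goes up while the total doesn't go down. If I were adding it to the reaction, I'd have to show which rate moved, and a rising background with a shrinking difference would need independent evidence before I said inhibition.

But these mice will have spent four months on plain chow. Resveratrol is cleared quickly, and I'm adding none to the assay. Whatever it does to raise that background, it has to be there to do it. Both groups will be measured in the same reaction mixture, so enzyme-free resveratrol controls would tell me nothing about them.

I'll run the usual duplicate pairs, normalize to protein, treat each mouse as one replicate, and report the group difference in antimycin-sensitive activity with its confidence interval.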